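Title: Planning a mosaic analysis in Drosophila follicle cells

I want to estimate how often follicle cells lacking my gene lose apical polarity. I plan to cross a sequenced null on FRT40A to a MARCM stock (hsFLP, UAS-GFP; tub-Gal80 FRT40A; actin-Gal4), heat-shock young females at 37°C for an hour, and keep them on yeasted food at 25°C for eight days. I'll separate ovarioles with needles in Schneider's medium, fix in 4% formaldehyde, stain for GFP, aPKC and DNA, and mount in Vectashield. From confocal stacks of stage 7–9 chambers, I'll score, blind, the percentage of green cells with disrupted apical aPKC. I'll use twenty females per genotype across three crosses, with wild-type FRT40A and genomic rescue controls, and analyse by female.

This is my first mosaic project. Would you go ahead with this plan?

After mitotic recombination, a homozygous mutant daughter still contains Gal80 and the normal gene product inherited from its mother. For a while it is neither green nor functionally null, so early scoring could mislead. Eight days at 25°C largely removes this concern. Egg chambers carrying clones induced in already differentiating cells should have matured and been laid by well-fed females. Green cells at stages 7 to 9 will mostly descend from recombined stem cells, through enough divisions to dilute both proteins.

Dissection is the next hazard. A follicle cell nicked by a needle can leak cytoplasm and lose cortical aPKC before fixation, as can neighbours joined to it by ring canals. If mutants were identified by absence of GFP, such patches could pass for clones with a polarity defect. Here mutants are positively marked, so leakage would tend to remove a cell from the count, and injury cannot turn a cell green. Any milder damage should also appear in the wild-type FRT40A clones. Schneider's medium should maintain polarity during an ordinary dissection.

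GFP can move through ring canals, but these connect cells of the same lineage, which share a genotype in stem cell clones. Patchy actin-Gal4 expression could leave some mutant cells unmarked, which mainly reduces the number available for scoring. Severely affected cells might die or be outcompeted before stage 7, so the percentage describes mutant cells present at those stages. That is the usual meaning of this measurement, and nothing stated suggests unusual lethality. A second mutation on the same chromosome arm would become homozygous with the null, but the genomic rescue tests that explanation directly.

One assumption remains, which is that a cell retaining Gal80 can never be green. It seems safe because tubulin and actin promoters are both called ubiquitous, and losing the repressor is genetically tied to becoming mutant. Yet repression depends on the relative amounts of two proteins, and ubiquitous promoters need not stay in proportion as a chamber grows. Does the balance hold at stages 7 to 9?

That cannot be worked out from the genotype. It has been found in experiments using actin-Gal4 with tub-Gal80, though on limited evidence, that non-mutant follicle cells can turn green from stage 6, probably because Gal4 outstrips Gal80. Such cells would be counted as mutants with normal aPKC, understating how often polarity is lost. The wild-type and rescue controls would look as expected, since their green cells should be normal anyway.

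The plan should change to scoring chambers before stage 6, still with twenty females per genotype. A few matched females lacking FLP, heat-shocked, stained and imaged identically, will show whether those stages are free of green follicle cells in this stock.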